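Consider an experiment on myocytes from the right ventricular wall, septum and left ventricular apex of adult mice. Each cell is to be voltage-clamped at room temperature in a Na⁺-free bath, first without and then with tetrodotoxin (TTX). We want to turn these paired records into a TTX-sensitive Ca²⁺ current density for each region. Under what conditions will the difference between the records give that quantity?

A whole-cell record arises as the sum of every current crossing the membrane, with inward current counted as negative. When cardiac Na⁺ channels open in this bath, Ca²⁺ moves in and any permeant pipette cation, X, moves out:

I_control = I_Ca(TTX) + I_X + I_other

Here I_other is everything insensitive to TTX. The drug blocks both of the first two terms. Taking block as complete for simplicity gives:

I_drug = I_other

ΔI = I_control − I_drug = I_Ca(TTX) + I_X

Subtraction thus leaves a negative term and a positive term together. Whenever I_X is the larger in magnitude, ΔI is outward even though Ca²⁺ is entering. This is what happens in the apex with the usual Cs⁺ filling. In the septum, ΔI stays inward at the more negative steps but may understate the influx.

For ΔI to equal I_Ca(TTX), I_X must vanish. K⁺ permeates and so fails that requirement. N-methyl-D-glucamine (NMDG⁺) meets it, and in room-temperature apical cells it yields an inward ΔI. For the other regions, the choice rests on the same reasoning. The procedure follows directly.

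1. Eliminate I_X with a pipette solution of 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, set to pH 7.3 with HCl/Tris base.
2. Eliminate competing inward carriers by omitting external Na⁺, Cs⁺ and K⁺. Use 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, set likewise to pH 7.4.
3. Obtain I_control by stepping from −100 mV to potentials between −90 and −25 mV.
4. Obtain I_drug by repeating the series in 10 µM TTX.
5. Calculate density as peak ΔI divided by membrane capacitance.

This filling also drops ingredients such as tetraethylammonium and glutamate, so the change in ΔI between recipes need not equal I_X. Compare the three regions using only densities obtained with the same NMDG⁺ solutions.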